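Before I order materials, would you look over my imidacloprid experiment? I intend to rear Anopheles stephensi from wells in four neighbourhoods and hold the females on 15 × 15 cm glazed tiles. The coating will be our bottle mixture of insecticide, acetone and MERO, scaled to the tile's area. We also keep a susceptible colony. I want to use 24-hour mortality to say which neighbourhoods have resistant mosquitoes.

Get the dose from your colony instead. Imidacloprid with MERO is less potent against Anopheles stephensi on tiles than in bottles, so your scaled mixture could make four susceptible populations look resistant.

Fix MERO at a starting level of 2000 ppm. Because this exceeds the WHO sublethal levels of 200–1500 ppm, run MERO-only tiles as well as acetone-only and uncoated ones.

Prepare dilutions covering several orders of magnitude up to 10 mg/ml. Spread 1125 µl per tile, which makes the top dose 500 mg/m², and dry for 60 minutes. At each dose, expose three groups of 10 non-blood-fed colony females, aged 2–3 days, for 30 minutes. Offer 10% dextrose after 4 hours and score at 24 hours. Use Abbott's correction for control mortality of 5–20%, and reject runs above that.

Fit a dose-response curve and estimate the LC99.9, the dose that kills 99.9%. Twice that value is the first provisional discriminating dose to try. Screen all four neighbourhoods at that dose, keeping MERO at 2000 ppm.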